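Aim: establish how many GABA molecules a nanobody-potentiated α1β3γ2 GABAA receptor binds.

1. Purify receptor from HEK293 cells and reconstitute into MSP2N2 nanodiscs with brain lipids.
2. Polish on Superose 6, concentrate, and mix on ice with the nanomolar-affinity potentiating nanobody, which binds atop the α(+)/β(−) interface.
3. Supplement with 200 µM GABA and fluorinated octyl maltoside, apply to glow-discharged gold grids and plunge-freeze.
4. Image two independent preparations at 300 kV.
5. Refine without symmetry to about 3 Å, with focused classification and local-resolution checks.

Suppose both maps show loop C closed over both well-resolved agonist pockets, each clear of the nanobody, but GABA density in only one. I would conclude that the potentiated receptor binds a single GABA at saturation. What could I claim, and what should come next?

GABA is small enough to be hard to see at 3 Å, but clear density in one pocket and an equally well-resolved neighbour make poor visibility a weaker explanation. Misalignment around the pseudosymmetric axis is also unlikely, since the nanobody marks a unique interface. Direct obstruction does not fit, because both pockets are clear of it. Ligand depletion should be minor, as 200 µM comfortably exceeds the site concentration in a typical grid sample.

What concerns me is the order in which the receptor meets its ligands. It first binds a tight potentiator with no added GABA present. A potentiator favours activated conformations, so it may draw loop C shut over an empty pocket from a distance. GABA then arrives in the cold, apparently shortly before freezing, and can enter only when that pocket reopens. With the nanobody staying bound and protein motions slowed on ice, reopening could take longer than the time available. The two agonist sites have different neighbouring subunits, so one could fill while the other remains shut.

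A closed but empty pocket fits that sequence, since an unoccupied site usually has loop C more open. It does not prove trapping, but it means that a normally saturating concentration cannot be assumed to have saturated this sample. Two preparations made in the same order would reproduce the same trap, and focused classification cannot tell you whether binding had reached equilibrium.

You can claim one resolved GABA per receptor when the nanobody is added first under these conditions. I am fairly confident that calling this the stoichiometry at saturation is unsafe, though less sure that trapping is the cause. Next, change only the order: equilibrate the receptor with 200 µM GABA, then add nanobody with GABA maintained, and freeze and process as before. Two occupied pockets would show that the potentiated receptor can hold two molecules. One occupied pocket by both routes would make your interpretation considerably stronger.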